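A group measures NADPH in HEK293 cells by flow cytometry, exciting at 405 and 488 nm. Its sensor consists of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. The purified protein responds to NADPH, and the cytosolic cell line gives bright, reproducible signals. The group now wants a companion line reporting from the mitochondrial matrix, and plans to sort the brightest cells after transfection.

**Question 1. The usual approach is to add a presequence to the working sensor and sort for fluorescence. What is wrong with that?**

A linker that performs well in vitro and in the cytosol can prevent organelle targeting. With 45 residues, this fusion can remain fluorescent in the cytosol despite its presequence. A conventional cytometer cannot tell where in a cell the light originates, so the group could sort a bright "mitochondrial" line that reports cytosolic NADPH.

**Question 2. What should the group build?**

It should shorten the linker first. The main construct joins the human cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. This length permits mitochondrial accumulation while preserving the NADPH response. The 45-residue version should be ordered alongside it with the same presequence. Stronger presequences and new linker compositions are untested extras.

Support for this choice is qualitative and limited to one sensor. The mechanism is unknown, and exact linker sequence may contribute, which makes the paired comparison worthwhile.

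**Question 3. What must happen before the cytometer data can be trusted?**

First, image both variants against a mitochondrial marker. Diffuse fluorescence indicates a targeting problem, while darkness could also mean poor expression or degradation. Add protease protection if matrix localization needs proof.

Next, take the variant that localizes and make its inactive control, keeping the linker and changing all four NTRC active-site cysteines to serines. Test purified dimer with NADPH, since the monomer is unresponsive, and perturb NADPH supply in cells. Dithiothreitol and peroxide cannot establish sensing because the inactive control responds to them too.

Finally, calibrate the 405/488 ratio by fully reducing and oxidizing the mitochondrial sensor in cells. Run time-matched untreated tubes, because waiting in nutrient-poor buffer can push the signal toward oxidation.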